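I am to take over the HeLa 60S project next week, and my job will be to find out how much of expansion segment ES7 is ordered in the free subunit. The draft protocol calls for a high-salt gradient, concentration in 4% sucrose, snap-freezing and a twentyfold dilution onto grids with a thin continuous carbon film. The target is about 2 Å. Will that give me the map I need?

What catches my eye is a frozen stock at 4% sucrose, falling to 0.2% on the grid, when my whole question concerns the periphery. Subunits handled this way can clump and lose outer rRNA order despite the carbon. I could hit 2 Å on the core and still be describing my own handling of ES7.

I want about 12% sucrose through concentration and freezing, then 1.2% with 200 nM subunits at plunging. Nobody has established which stage needs it, so I won't skip either. The contrast will still be good enough for my target.

Since the evidence is thin, I should check this on my own material. I'll divide one pool between the draft protocol and the higher levels, look for aggregates on two grids of each, and compare reconstructions from equal particle counts, filtered to about 6 Å. If more of ES7 appears, that points to preparation. If nothing changes, I still won't have proved natural disorder.

I'll set up both halves before drawing any boundary for the ordered region.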